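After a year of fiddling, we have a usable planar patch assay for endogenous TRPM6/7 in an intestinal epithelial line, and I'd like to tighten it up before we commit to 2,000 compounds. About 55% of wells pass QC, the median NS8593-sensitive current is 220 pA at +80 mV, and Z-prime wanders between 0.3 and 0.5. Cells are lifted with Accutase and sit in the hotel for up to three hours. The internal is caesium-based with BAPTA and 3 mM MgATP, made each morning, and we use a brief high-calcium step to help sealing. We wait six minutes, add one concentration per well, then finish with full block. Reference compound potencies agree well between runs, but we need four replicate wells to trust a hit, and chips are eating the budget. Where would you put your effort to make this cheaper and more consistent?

I'd put the effort into enlarging the current, starting with the internal. Native TRPM6 only partly protects the current from MgATP, so your 3 mM could be costing you about half, though that needs checking in your line. Free Mg inhibits separately, and BAPTA barely buffers it. On split chips, compare your internal with 1 mM and no MgATP at matched free Mg, and with a Mg-free internal containing 5 to 10 mM EDTA. If you need ATP for kinases, 1 mM should preserve most of the current. Check that the current plateaus by six minutes, and recheck reference potencies, since NS8593 block is Mg-dependent. Keep the original internal for follow-up, because a Mg-free screen can miss compounds that depend on Mg.

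Next, plot pass rate against hotel time and sort failures by cause. If seals deteriorate with age, lift fresh cells every 60 to 90 minutes, at consistent confluence. Wash the high calcium out thoroughly, because leftovers reduce the current. If your platform takes multi-hole chips, try them, as averaging cells often improves both success rate and Z-prime, though leak can increase.

Normalise each well to its own baseline and full block, and correct for drift using vehicle wells on every chip.

The biggest saving is to stop running four replicates of everything. At a 55% pass rate, duplicates leave about 20% of compounds unread, so two wells each plus repeats of the gaps costs roughly 5,000 wells instead of 8,000, before controls. Use a lenient threshold and confirm only the hits in quadruplicate. Resampling your existing data will show how many hits that would lose, but recheck with your final internal.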